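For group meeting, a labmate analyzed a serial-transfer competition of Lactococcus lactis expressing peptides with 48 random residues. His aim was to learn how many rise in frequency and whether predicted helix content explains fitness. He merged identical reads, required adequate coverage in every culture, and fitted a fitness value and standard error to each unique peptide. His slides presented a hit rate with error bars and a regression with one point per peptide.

These slides could mistake one successful lineage for many separate discoveries. Merging identical reads leaves variants that differ by a single residue, and such relatives can be well covered in every culture. Should one family hold a fifth of the points, its fate would raise or lower the hit rate and could create the helix trend by itself. The error bars would also be too short. Families can get that large, though how frequently is uncertain.

To find out, he should measure edit distances between all peptides, constant regions included, and link every pair closer than a cutoff. The connected groups are his families. He should vary the cutoff, choose a value where membership holds steady, and see how many hits fall in the biggest groups.

The revised rate and interval should count one peptide per family, namely the most precisely measured. The revised regression should treat family as a random effect and be checked against those representatives. His slides should show sequence and family counts, and acknowledge that peptides below the coverage threshold remain unassessed.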